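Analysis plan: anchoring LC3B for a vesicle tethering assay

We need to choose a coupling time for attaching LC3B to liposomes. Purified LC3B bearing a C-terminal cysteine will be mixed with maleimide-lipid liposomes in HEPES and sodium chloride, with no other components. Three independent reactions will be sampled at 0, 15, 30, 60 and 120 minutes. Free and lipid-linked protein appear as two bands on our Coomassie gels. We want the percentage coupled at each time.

Coupling will be quantified directly from the two bands in unfractionated samples.

That reading requires the shifted band to contain only product. The requirement can fail in enzymatic lipidation, where ATG7 uses ATP to make soluble AMPylated LC3B that can run with LC3B-II. Such reactions call for pelleting the liposomes and including a control without ATG3. Our coupling is chemical, however, and the mixture contains neither ATG7 nor ATP. The intermediate cannot form, so there is no reason to add a spin to remove it.

1. Alongside each reaction, incubate LC3B alone and LC3B with liposomes lacking maleimide. These controls locate the free protein and show whether incubation itself produces extra bands.
2. At each time, withdraw the same volume and quench the remaining maleimide with excess DTT. For time zero, quench the liposomes before adding protein.
3. Add reducing sample buffer to the entire aliquot. Load equal volumes, keeping each time course and its controls on one gel.
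4. Stain with Coomassie, and use a dilution series of LC3B to confirm that the signals lie within the linear range.
5. Measure both bands in each lane and subtract the local gel background.
6. Calculate **% coupled = 100 × shifted band / (shifted band + free band)**.
7. Confirm that the controls lack the shifted band and that the summed signal stays roughly constant over time. A falling total would prompt a check for precipitation or loading errors.
8. Plot the three reactions individually, together with their mean and standard deviation at each time.

We will adopt the earliest time at which coupling has levelled off. If it is still rising at 120 minutes, we will extend the series. The percentage from the whole sample will be reported as the coupling yield without further correction.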